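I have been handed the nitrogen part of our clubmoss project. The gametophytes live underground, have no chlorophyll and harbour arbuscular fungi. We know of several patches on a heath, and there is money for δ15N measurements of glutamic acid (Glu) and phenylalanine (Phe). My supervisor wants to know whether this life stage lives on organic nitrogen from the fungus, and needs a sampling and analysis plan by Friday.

My reflex is to turn Glu − Phe into a trophic position, but that needs Phe to pass unchanged from food to feeder. In plants living on fungi, Phe can end up some 10–20‰ above the partner, with Glu almost level. This cancels the Glu rise that occurred in the fungus, so I could get about 1 whichever answer is true. I must keep the two compounds apart.

First, I will lay out replicate plots of about 2 × 2 m, each containing gametophytes and several autotrophic species. Without those neighbours I have no baseline.

Second, I will standardise tissue and stage, since age alone can shift values by a few per mil. I will dissect fungus-free tissue from young gametophytes and take young shoots from the references.

Third, I will calculate ε = gametophyte δ15N − mean plot autotroph δ15N, once for Glu and once for Phe, and judge each against the spread of references. Something near 9‰ is a guide for arbuscular partners, though it is no threshold.

Fourth, I will calculate gametophyte minus fungus for each. Clean hyphae are best, and heavily colonised tissue is a rough substitute. Failing both, I can use autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, which adds no independent evidence.

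I will report support if both ε values are clearly positive and Phe has gained more over the fungus than Glu has. Values near zero give no support, although inorganic uptake could dilute a signal.

As checks, measured fungus should give about 2–3 in TP = (Glu − Phe + 8.4)/7.6 + 1, and I will compare my reading with bulk δ13C, δ15N and nitrogen concentration.

The pattern rests on few flowering plants, so extending it to clubmosses is tentative and makes real hyphae worth the effort. It says nothing about carbon or degree of dependence, and proof of transfer would take tracers.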